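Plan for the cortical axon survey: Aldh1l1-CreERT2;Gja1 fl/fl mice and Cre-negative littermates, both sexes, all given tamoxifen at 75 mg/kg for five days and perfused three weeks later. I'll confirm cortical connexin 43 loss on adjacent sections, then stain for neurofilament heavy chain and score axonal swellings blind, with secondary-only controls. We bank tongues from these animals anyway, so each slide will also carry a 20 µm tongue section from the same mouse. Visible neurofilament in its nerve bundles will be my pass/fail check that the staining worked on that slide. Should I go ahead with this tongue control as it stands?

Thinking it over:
The tongue only has to tell me whether the staining worked on a given slide, so I should consider whether it could look positive after a failed run. Fixed muscle autofluoresces, and if my primary is a mouse antibody, the secondary could pick up endogenous immunoglobulin in connective tissue. Neither should resemble sharply outlined axons packed within nerve bundles, though, and both would appear on the secondary-only controls I already have planned.

Could it be blank after a good run? The hypoglossal and lingual branches carry plenty of myelinated axons rich in neurofilament heavy chain, and they spread widely enough that a section through the body of the tongue should catch several. The control does come from the experimental mouse, so the deletion might in principle affect it. But even if the driver recombines in some peripheral glia, losing connexin 43 there for three weeks is very unlikely to strip those nerves of neurofilament. Tamoxifen goes to every animal, and I am only asking for visible staining, so a modest change in intensity would not make one genotype fail more often.

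The tissues also differ in how easily they stain. Thick peripheral axons could remain visible in a weak run that loses the finest cortical fibres. That would matter if I were measuring fibre density or comparing brightness, but I am scoring swellings, which tend to accumulate neurofilament, and the ordinary axons in each cortical section will be in view as I score. Poor brain fixation would likewise be apparent in the cortex itself. What the tongue adds is evidence, independent of any cortical pathology, that the antibodies and detection worked on that piece of glass, and at 20 µm its cut axons should be readily accessible.

I am confident that none of these undermines a simple pass/fail check, and the tissue is already being banked. I will go ahead with the tongue control as it stands.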